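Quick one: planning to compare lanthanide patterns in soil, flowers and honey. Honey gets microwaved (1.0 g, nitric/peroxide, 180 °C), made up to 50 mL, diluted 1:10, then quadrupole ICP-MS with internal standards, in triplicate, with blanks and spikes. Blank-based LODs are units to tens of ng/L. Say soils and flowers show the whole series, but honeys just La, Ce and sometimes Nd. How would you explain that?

Convert your detection limits back to the honey first. Taking 1.0 g to 50 mL and then diluting tenfold is equivalent to 500 mL per gram. A solution limit of 1 ng/L becomes 0.5 µg/kg in honey, 10 ng/L becomes 5 µg/kg, and quantification needs about three times more. As a rough expectation, honey contains the commonest lanthanides at a few µg/kg or less, so even those are near your limits.

Now consider an unchanged soil pattern. In typical crustal material, La and Nd are each roughly half as abundant as Ce, Pr and Sm about a tenth, and Tm and Lu under a hundredth. Honey with 10 µg/kg Ce would give 20 ng/L Ce at the instrument, around 10 ng/L La and Nd, around 2 ng/L Pr and Sm, and less than 0.2 ng/L Lu. You would see Ce, La and sometimes Nd without any fractionation at all. Soils and flowers are richer, so their whole series remains visible.

Real discrimination between flower and honey is possible, but these non-detects cannot demonstrate it unless the predicted concentrations are comfortably above your limits. Selective loss during digestion is much less likely, since the lanthanides behave similarly in nitric acid and your spikes should expose a large loss. Good spike recovery does not, however, show that native levels are detectable.

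The likeliest explanation is that dilution has left only the three most abundant lanthanides detectable. Report the others as below their limits in µg/kg of honey, and compare only ratios you can quantify. To recover more of the pattern, skip the 1:10 dilution and reduce the final volume as far as acid and carbon loading allow. The rarest elements will probably need preconcentration, for example on a chelating resin, or a more sensitive instrument. As a quick check, dilute a flower digest to the honey's Ce level and see whether the same elements disappear.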